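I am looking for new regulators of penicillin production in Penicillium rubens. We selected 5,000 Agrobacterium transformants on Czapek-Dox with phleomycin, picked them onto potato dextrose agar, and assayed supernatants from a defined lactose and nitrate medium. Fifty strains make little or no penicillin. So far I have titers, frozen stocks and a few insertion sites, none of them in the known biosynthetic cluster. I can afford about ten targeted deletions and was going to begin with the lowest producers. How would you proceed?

Before choosing deletions, find out which of the fifty can grow unaided. Penicillin output depends on growth, so your lowest producers may include strains starving in the assay medium.

Selection on Czapek-Dox does not exclude auxotrophs. Those plates also held untransformed hyphae and bacteria that may have supplied missing nutrients, and potato dextrose agar would then have kept the mutants alive. The feeding explanation is unproven, and only testing will give the frequency in your collection.

Their share of hits equals f × p / h, with f their collection frequency, p their chance of scoring, and h the hit rate. Your h is 1%, and p approaches one when the nutrient is absent. If just ten of your 5,000 strains were auxotrophs, they could supply a fifth of your hits.

1. Single-spore all fifty on rich medium, verify that no bacteria remain, and wash the spores to limit carryover.
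2. Spot equal numbers on potato dextrose agar, antibiotic-free Czapek-Dox and solidified production medium. Separate the strains, include the parent, and record diameter and density after a week. This comparison matters most.
3. Compare sucrose, lactose, glycerol, ethanol and an organic acid as sole carbon sources.
4. Sort strains into those growing normally, those thriving only on rich medium, those weak everywhere, and those failing on certain carbon sources. The second group contains your candidate auxotrophs.
5. Give that group pools of amino acids, vitamins or nucleobases, then the individual components of any pool that works. Substitute ammonium for nitrate to detect assimilation defects. Do not infer a biosynthetic gene from poor growth alone, since peroxisome mutants can look similar.
6. Measure dry weight and penicillin in production medium with and without the supplement. Recovery of both points to a nutritional cause.

Report the number in each class, and spend your deletions first on strains that reach normal biomass yet make little penicillin.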